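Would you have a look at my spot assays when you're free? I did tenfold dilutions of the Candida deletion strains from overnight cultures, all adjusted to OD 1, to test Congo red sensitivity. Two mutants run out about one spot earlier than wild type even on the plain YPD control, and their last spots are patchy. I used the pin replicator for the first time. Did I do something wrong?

Probably not. Patchy last spots are normal when only a few cells land, and pins deliver very little. From your description, those two mutants most likely give fewer colony-forming units per OD. I'd check these in order:

- Clumped, enlarged or filamentous cells are common in wall mutants, and a quick look under the microscope will show them. Sonicate clumps briefly and match by haemocytometer count.
- The mutants may survive overnight culture poorly. Check with methylene blue, and if many stain, use log-phase cultures.
- They may just grow slowly, giving tiny colonies that appear after another day.
- Pinning is the likelier cause if the defect follows position rather than strain. Mix the wells just before pinning, use dry, level plates, let flamed pins cool, and reload for every plate.

Next time, swap the rows around and hand-spot 3 to 5 µl on a duplicate plate for comparison. Fivefold dilutions will resolve small differences better. Grow at 30°C and photograph at 24 and 48 hours.

Your current plates are probably still usable. Compare each strain on Congo red with its own YPD control, and only call it sensitive if it loses clearly more spots than wild type does. If it's borderline, plate for colony counts with and without the dye.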